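Pelleting culture fluid is meant to show whether the structural protein Gag has assembled into non-infectious particles. I read that a defective mutant can give a strong pellet band with no recognizable particles, probably because aggregated protein leaves cells on membrane fragments that sediment too.

Gland RNA counts are meant to rank secreted peptides. Yet some genes have most of their reads in an untranslated tail, for reasons nobody knows, which lifts a scarce peptide toward the top. Counting just the coding region is the proposed correction.

The mechanisms differ, but I see one pattern: a generous total gets mistaken for one of its parts.

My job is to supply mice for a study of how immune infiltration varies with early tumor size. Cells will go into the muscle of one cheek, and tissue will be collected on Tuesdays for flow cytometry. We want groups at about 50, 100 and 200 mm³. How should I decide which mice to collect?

I'd be choosing by the size of something small and embedded. Calipers would add muscle to tumor, much as the pellet adds debris and the count adds tail reads. My smaller groups could be nearly all normal cheek, and I'd mistake its immune cells for an early infiltrate.

A cheek caliper reading near 100 mm³ often corresponds to almost no tumor, so even blinded duplicates can't sort these animals. I'll use CT with automated left-right subtraction, inspect the overlays, and scan tumor-free mice to see whether 50 mm³ clears the floor. I'll allow extra time to reach imaged sizes. Failing scanner access, I'll randomize mice to fixed collection days and describe the groups by time since implantation.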